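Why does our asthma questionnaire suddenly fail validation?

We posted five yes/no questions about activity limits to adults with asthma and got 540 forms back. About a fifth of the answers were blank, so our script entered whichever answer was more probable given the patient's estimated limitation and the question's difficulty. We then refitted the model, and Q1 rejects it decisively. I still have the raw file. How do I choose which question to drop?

The telling detail is that your script always picks the more probable answer. A 60% chance becomes a certain yes, creating a step that refitting cannot absorb. With this many blanks, a true Rasch model may fail more often than not, even if people skipped at random.

Keep every question for now. Fit the raw file by marginal maximum likelihood, leaving blanks empty, and get scalability H from pairwise tables. Q1 should behave much better, though it can still reject somewhat too often.

If you need filled cells, draw yes with probability 1/(1 + exp(δ − θ)), using difficulty δ and patient level θ. Do this only for patients with at least three answers, retain the others' observed answers, and report the unfilled fit's difficulties.

Cross-check fit on complete forms, distrusting their estimates if skipping might depend on limitation. Since the evidence comes from a narrow setting, simulate from your model, delete at your rates both randomly and according to trait level, and rerun everything to learn your false rejection rate.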